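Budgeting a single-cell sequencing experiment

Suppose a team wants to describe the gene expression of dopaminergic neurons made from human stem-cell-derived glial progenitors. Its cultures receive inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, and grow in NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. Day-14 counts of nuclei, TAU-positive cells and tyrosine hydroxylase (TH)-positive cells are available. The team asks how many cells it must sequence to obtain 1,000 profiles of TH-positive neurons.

The required number is approximately 1,000/p, where p is the TH-positive fraction of recovered cells. Inserting the existing counts would price the experiment around an avoidably rare population. The team's medium produces neurons from glial progenitors, but only about a tenth as many TH-positive ones as a better-matched medium.

The first task is therefore to raise p. Begin doxycycline at 2 µg/mL the day after transduction and maintain it. On day 3, transfer to B27/Neurobasal with the usual trophic factors, excluding all five cocktail components. Experience with fibroblasts misleads here, since they profit from CHIR99021 and prefer N2 in DMEM/F12:Neurobasal.

Next, measure p afresh in independent batches, with the former medium as a control. The size of the improvement is not widely confirmed, and both dissociation losses and continued glial division affect the final fraction. TAU counts cannot stand in for TH counts.

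Finally, budget for a mixed population. Separate glial and cycling cells during analysis, and confirm the target cluster with DDC. Its profiles should not be assumed to represent mature dopaminergic neurons.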